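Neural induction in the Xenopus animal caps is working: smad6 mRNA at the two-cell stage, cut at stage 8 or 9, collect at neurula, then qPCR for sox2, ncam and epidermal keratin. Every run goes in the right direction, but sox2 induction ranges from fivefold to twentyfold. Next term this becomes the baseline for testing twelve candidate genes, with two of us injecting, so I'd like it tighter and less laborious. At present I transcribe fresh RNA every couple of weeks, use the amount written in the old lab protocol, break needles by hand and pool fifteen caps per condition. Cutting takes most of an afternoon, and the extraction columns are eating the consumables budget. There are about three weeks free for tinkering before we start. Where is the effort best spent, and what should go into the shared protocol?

Standardize the RNA dose first, since changing batches and uncalibrated needles are your likeliest sources of scatter.

1. In week one, make one large capped batch, check it on a gel and freeze single-use aliquots at −80 °C. Calibrate every needle in oil (a 212 µm drop is 5 nl).

2. In week two, titrate roughly 0.1 to 2 ng and choose the lowest plateau dose. Compare five, eight and fifteen caps, and try TRIzol with glycogen and DNase instead of columns.

3. In week three, both inject the same three clutches to compare operators.

Write down batch, dose, volume, one cutting stage, cap size, temperature, sibling-based collection stage and acceptance range. Express candidates relative to same-clutch smad6 caps, because low, noisy sox2 in uninjected caps destabilizes fold changes. Include a half-maximal dose if seeking enhancers.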